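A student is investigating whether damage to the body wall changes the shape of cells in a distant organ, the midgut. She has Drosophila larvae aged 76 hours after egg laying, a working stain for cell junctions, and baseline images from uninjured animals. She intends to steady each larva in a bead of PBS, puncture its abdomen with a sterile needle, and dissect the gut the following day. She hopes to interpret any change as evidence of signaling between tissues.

Question 1. Why might her procedure alter the midgut without any signal passing between tissues?

Answer. The larva's contents are under pressure, and a puncture made in PBS regularly lets gut and fat body bulge through the opening. Distorted cells could therefore reflect direct stretching or tearing. A fine tip does not reliably prevent this.

Question 2. How should she make the wound?

Answer. She should work under mineral oil, which keeps the organs in place. She puts 50 µL on about eight layers of parafilm, submerges the larvae, and pierces the side of abdominal segment 7 or 8 with a tungsten tip of about 1 µm. Wounded and unwounded animals then spend ten minutes in oil on ice before going onto fresh food.

Question 3. How can she tell that it is working?

Answer. Because the evidence is only qualitative, she should count protrusions after chilling and survivors a day later. Frequent protrusions call for checking oil coverage first and needle depth second. She should dissect wounded larvae only if they have a melanized clot and no extruded tissue.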